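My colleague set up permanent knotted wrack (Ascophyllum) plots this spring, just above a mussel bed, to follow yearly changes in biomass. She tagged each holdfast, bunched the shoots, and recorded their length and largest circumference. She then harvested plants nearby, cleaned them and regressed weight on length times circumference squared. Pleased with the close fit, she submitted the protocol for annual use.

**Review:** The fit describes clean plants, which these may not remain. Settling mussels would thicken the bunches and mimic growth, while freeing shoots from their threads would break the tagged plants. Please replace largest circumference with circumference 2–3 cm above the holdfast, leaving the canopy undisturbed. Recalibrate outside the plots by regressing log weight on the log of length times this basal girth. Some precision will be lost, but the reading can be repeated in fouled years. Support for this is observational, so check the inflation by measuring some fouled spare plants with and without their mussels.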